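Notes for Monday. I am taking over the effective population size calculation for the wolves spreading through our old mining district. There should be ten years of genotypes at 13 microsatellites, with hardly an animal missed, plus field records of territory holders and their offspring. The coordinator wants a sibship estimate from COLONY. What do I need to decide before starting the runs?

A wolf family shares a territory, so intensive collecting piles up relatives in one place and biases Ne downward. I need to thin those clusters. My instinct is to be generous with the radius, but in wolves sampled this completely, stretching it from 10 to 25 km takes roughly 40% off the estimate. So the radius is my main decision, and it should be about one home range, starting at 10 to 15 km.

The field records give me a benchmark: Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, while k and V are the mean and variance of lifetime offspring that establish territories. Counting packs would be too rough for choosing a radius. I expect local pruning to land near the benchmark at each period's end.

I'll make two five-year cohorts and set a first-degree cutoff from simulated families, beginning at 0.45. Then I'll drop one wolf from each qualifying pair within 10 km, run full likelihood with monogamy, and report both estimates beside their demographic values.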